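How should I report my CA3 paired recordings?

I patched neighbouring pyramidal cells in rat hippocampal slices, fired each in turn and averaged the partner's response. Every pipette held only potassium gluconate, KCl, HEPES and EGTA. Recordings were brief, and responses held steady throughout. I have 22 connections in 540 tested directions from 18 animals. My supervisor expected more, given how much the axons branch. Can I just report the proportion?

Divide connections by tested directions and report it: 22/540 is about 4%. Add a confidence interval by resampling whole animals, and state your internal solution, cell spacing and temperature.

A low CA3 rate needs further testing when the pipettes contain ATP and GTP, because solution spilled during the approach may suppress transmission before recording starts. Your recipe contains neither, so that cause is absent and you need no second solution or correction. Branching axons do not contradict your figure, since many anatomical contacts are not synapses. The ordinary calculation is right.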